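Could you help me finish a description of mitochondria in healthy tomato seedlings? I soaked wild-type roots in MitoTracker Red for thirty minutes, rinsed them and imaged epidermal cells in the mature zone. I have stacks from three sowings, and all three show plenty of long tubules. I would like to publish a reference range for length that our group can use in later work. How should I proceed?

First obtain lengths from roots that have never met the dye. In Arabidopsis, MitoTracker Red can give longer mitochondria than fluorescent protein labeling does. The evidence is limited and may not carry over to tomato, but your sowings cannot settle the matter, because all three were stained.

1. Grow a tomato line stably expressing matrix-targeted GFP, and build the reference range from unstained roots. Confirm key shapes with an outer membrane reporter, since protein labels can also disturb morphology.
2. To assess your existing protocol, stain half of a reporter batch and give the rest solvent alone. Match incubation, rinses, root zone, lighting and time on the slide.
3. Segment both sets identically in the GFP channel, and average the seedling medians within each set.
4. Calculate percentage bias as 100 × (stained / mock − 1), and bootstrap seedlings for a confidence interval.
5. If that interval allows a shift that would matter for your range, retest with less dye and a shorter soak, adding seedlings if precision is poor.

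If no reporter line is available, publish your numbers as lengths of stained mitochondria that may overestimate native length. Do not describe the tubules as normal.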